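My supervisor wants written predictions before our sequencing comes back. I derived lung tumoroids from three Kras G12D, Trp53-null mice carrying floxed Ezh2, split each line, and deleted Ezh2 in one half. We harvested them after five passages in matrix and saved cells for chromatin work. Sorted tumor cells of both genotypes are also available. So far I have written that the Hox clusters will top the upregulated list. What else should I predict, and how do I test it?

Replace that sentence with a prediction that Hox genes will be unexpressed in both genotypes and that lung-lineage genes, including Foxp2, will rise. Your draft describes monolayer behavior. Null tumoroids lose most H3K27me3 peaks, but those that survive lie mainly at promoters, including Hox, Sox and Nkx promoters. Slower division might allow EZH1 to maintain them, though this is unproven.

Establish deletion with EZH2 and bulk H3K27me3 blots. When the reads arrive, examine Hox counts before any filtering, and give no fold changes for silent genes. Compare genotypes within tumoroids, pairing by mouse, and analyze the sorted cells on their own.

Use the saved cells to locate the remaining H3K27me3. Your strongest candidates will be up in both datasets (log fold change above 0.5, FDR below 0.05) and have peaks that are lost or reduced twofold or more. Expect only a minority of all differentially expressed genes to show that loss. Follow up by adding back wild-type or catalytically dead EZH2. Only the working enzyme should turn a methylation-dependent target down.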